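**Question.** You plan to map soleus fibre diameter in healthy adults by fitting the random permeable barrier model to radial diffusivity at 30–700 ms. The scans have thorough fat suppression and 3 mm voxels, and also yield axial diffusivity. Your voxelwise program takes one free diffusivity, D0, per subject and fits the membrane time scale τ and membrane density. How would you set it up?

**Model answer.** Fat contamination is the familiar worry, but the acquisition covers it. More important, one parameter is supplied from outside, and any error in it will be passed to those being estimated. Fly geneticists meet this when they assume that two reporter copies double eye pigment. Some insertion sites give far more, for unknown reasons, so gene silencing is underestimated.

Here the tempting input is axial diffusivity, which probably exceeds D0. Using it would make fibres look thinner and leakier.

Instead, fit all three parameters to each subject's region-averaged radial diffusivity. Divide fitted D0 by mean axial diffusivity above 50 ms, expecting about 0.9. Fix D0 at the cohort ratio times each subject's axial value, and constrain τ to 350–750 ms. Compare the histograms with random parameter draws, which also look realistic. Report diameter, since permeability now mostly reflects D0 and the τ bounds.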